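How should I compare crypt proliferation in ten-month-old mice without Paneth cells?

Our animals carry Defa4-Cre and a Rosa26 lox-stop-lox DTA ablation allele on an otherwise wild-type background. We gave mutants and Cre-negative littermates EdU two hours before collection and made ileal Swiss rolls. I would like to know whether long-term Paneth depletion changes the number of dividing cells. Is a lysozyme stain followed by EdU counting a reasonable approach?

Most people would confirm the depletion and then compare EdU counts with littermates, and that is the right approach for your mice.

Age does cause trouble when Defa4-Cre is used to delete Atoh1. Older animals of that cross lose goblet and enteroendocrine cells in the small intestine as well, while the colon stays intact, so their phenotypes cannot be assigned to Paneth cells alone. One untested explanation is that occasional recombined stem cells survive and establish crypts that cannot make those lineages.

Your allele kills the cells that recombine it. A stem cell that switched it on would die without founding a mutant clone, and the surviving cells all have working Atoh1. You can proceed normally.

1. Take sections at a consistent distance from the caecum, and code the slides so that the scorer does not know the genotype.
2. Stain for lysozyme, using littermate ileum as the positive control. Count Paneth cells per crypt and report the extent of depletion, since some cells can escape ablation.
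3. Develop EdU with a nuclear counterstain, processing both genotypes together and imaging with identical settings.
4. Choose about 30 to 50 crypts per mouse that are cut lengthwise, with the lumen visible down to the base. Set this rule before looking at the EdU channel.
5. Record EdU-positive nuclei and total epithelial nuclei in each crypt. Report both the count and the labelled fraction, because removing nondividing Paneth cells can itself change the denominator.
6. Average within each animal, then compare genotypes with the mouse as the replicate. Allow for sex and litter where relevant, and give the difference with its confidence interval.

You can describe any difference as the effect of long-term Paneth depletion on ileal proliferation at ten months.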